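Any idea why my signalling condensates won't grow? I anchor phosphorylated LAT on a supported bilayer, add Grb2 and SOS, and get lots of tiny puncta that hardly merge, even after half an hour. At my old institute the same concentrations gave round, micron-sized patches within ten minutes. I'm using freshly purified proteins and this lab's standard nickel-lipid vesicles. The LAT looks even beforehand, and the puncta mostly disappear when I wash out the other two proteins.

My first suspicion is that the LAT isn't mobile enough on this lab's bilayers. Reversible puncta suggest that the proteins are binding properly, but growth and merging require lateral diffusion, and an immobile surface can look perfectly even. Find out what is in those standard vesicles. A DPPC or other high-melting base would explain it, as could old lipids or poorly cleaned glass leaving unfused vesicles and pinning defects.

The quickest test is to bleach a spot of LAT before adding Grb2 and SOS, ideally with a lipid dye in another channel. A spot a few microns across should recover almost completely within tens of seconds. If neither recovers, the bilayer is the problem. If only the lipid recovers, LAT is stuck to defects, aggregated or overcrowded.

For a poor bilayer, copy your old recipe or make fresh DOPC or POPC vesicles with 2% nickel-NTA lipid and 0.1% PEG lipid. Sonicate and spin them, or extrude to 50 nm, then deposit at 37°C on glass freshly cleaned with Hellmanex and NaOH. Keep the surface submerged, block with 1 mg/mL BSA and avoid EDTA and DTT, using a little TCEP instead. For stuck LAT, spin the protein hard before use and load less.

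If LAT moves freely, check its density next. The same solution concentration can give quite different coverage with a different nickel-lipid fraction, and sparse LAT gives small clusters. Titrate the loading, aiming initially for a few hundred molecules per square micron.

If both mobility and density are right, turn to the new proteins. Incomplete LAT phosphorylation or a clipped SOS proline-rich region lowers valency while still allowing small, reversible clusters. Check by intact mass and a gel, then rephosphorylate or repurify as needed. Match your old salt concentration and temperature, and titrate Grb2 and SOS twofold either way. If your old lab can send vesicles and protein aliquots, swapping them in one at a time should settle it.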